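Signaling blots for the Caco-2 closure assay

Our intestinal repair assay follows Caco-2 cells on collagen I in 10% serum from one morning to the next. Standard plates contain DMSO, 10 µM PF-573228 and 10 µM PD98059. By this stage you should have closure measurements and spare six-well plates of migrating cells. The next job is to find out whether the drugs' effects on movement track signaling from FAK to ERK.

Each phospho-ERK band records the balance of phosphorylation and dephosphorylation at the moment of lysis. Adhesion, serum and feedback all contribute, so blocking one input need not weaken the band. In migrating Caco-2 cells, expect PF-573228 to raise it by roughly half within an hour and about twofold by the next day, even as FAK phosphorylation and closure fall. This guidance rests on single doses, mostly in subconfluent islands. Other labs see mixed responses, including lower or unchanged ERK phosphorylation in other lines, so verify the direction on your plates.

1. Collect treated and DMSO wells together after one hour and again at the endpoint. This matters most, since one harvest cannot reveal a reversal. PD98059 can halve phospho-ERK initially yet leave it above control the next morning.

2. Measure phosphorylated and total forms of both kinases in all conditions, because FAK can become more active when MEK is blocked.

3. Divide the treated phospho/total ratio by the DMSO ratio from the same harvest. Test two-sided so that increases count. Let pilot scatter determine replication, since late ERK values tend to vary most.

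4. Score FAK inhibition by the loss of pY397. Rejecting plates for high phospho-ERK would discard experiments in which the drug worked.

5. Fill in intermediate harvests whenever early and late directions disagree, and measure closure over the same windows. A wound that is still open at a day may have lost ground only while ERK was suppressed.

6. Follow up any overshoot with several doses and either FAK knockdown or a chemically unrelated inhibitor. Agreement supports an on-target effect. Reduced ERK phosphatase expression could explain the rise, but that is untested, and 10 µM may affect other targets.

7. Treat blot plates on the closure assay's schedule. This includes any FAK activator, because brief and continuous exposure can leave different ERK levels at 24 hours.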